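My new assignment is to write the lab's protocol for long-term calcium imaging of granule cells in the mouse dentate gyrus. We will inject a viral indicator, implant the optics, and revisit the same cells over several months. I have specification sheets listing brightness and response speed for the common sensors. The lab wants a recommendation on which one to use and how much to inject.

Granule cells strongly expressing viral GCaMP6s or jGCaMP8s can drive generalized seizures, usually around 6–8 weeks after injection, whereas similarly delivered GCaMP6f hardly ever does. My specification sheets omit this, so choosing by sensitivity could make our mice epileptic.

I will put seizure risk first and recommend GCaMP6f, even though we will overlook more small events. I will specify the lowest dose that gives usable signals in a full-duration pilot with implants. The evidence does not prove GCaMP6f harmless, so pilots and GFP controls will get weekly 24–48-hour EEG, EMG and video recordings.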